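A fluorescent sugar-binding protein can pull a bacterium out of a gut sample even when that species is too scarce to register beforehand. Analysts who discard everything undetected in the starting material therefore lose real binders, which tests in pure culture could have vindicated.

Plant genome searches risk a similar loss. Short regulatory reading frames get rejected as annotation errors if they appear fused to the neighboring gene, although real regulators sometimes make fused variants. Both clean-ups demand a credential that some authentic cases don't have.

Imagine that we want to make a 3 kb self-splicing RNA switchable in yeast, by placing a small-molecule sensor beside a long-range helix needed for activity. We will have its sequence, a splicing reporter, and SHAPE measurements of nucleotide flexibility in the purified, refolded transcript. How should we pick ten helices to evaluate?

The tempting credential is that both strands look paired in the tube. Yet a useful helix might be scarce there, like the bacterium, or have an alternative arrangement, like the plant regulator. Helices that are transient or rely on proteins are probably most vulnerable, and our best switch site could be among them.

SHAPE-guided folding portrays the commonest refolded structure and can leave functional contacts out, though how often is unknown. We should therefore fold with and without the measurements, setting no distance limit. A sensible, unvalidated allocation is four helices common to both folds and three from each alone, ranked by pairing probability within each set. Those found only without SHAPE keep their places even if reactive or locally paired. We then build on helices where mutating either strand impairs splicing and restoring complementarity rescues it.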